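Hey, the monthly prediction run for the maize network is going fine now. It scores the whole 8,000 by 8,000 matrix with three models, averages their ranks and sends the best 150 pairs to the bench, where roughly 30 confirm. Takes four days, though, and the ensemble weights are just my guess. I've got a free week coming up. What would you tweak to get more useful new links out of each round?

A 20% confirmation rate is good if those are new partners, so I'd spend the week mostly on which pairs reach the bench.

1. Count self-pairs among your picks and hits. Some models favour them, and homodimers confirm readily without linking different proteins. Mask the diagonal before ranking, and track homodimers separately.
2. Fit the weights to your accumulated bench results for pairs of different proteins, failures included, using regularised logistic regression on the three ranks. Keep them only if they beat your guess on held-out rounds.
3. Remove known and previously tested pairs, collapse near-identical maize duplicates, and cap each protein at three to five pairs, so hits tell you something new.
4. Reserve about 30 slots for poorly connected proteins and pairs where the models disagree, which also broadens your training data.
5. Cache embeddings and unchanged scores. If four days still delays the bench, run the slowest model only on the faster models' top few percent, checking that past hits survive.

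Next round, split the slots between the old and new selection and compare new links confirmed between different proteins, pooling several rounds before judging.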